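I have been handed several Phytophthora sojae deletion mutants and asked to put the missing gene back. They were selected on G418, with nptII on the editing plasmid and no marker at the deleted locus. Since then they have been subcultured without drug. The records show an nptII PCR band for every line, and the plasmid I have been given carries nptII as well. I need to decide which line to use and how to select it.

Those bands don't rule out G418, because fresh nptII still works beside a fully silent copy. My real risk is partial silencing, which gives many false positives. I'll reject any line that grows even weakly on 50 μg/ml G418, then require undetectable nptII transcript by RT-PCR, with actin and a resistant line as controls. Protoplasts given no plasmid must regenerate well without drug and give no colonies with it. I can transform a line that passes and select at that same concentration. The evidence is thin, so I'll validate every recipient.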